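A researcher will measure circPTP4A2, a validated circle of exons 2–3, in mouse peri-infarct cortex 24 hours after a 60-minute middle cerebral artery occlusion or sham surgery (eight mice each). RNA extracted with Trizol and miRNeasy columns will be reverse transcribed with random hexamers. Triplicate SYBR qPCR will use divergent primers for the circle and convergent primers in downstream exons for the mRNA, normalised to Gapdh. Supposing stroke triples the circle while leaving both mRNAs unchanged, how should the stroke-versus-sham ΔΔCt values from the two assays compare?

The comparison depends on what each primer pair can amplify. Divergent primers face away from each other on the linear transcript and give a product only across the junction where exon 3 joins back to exon 2. The convergent primers sit in downstream exons that the circle lacks, so extra circle cannot inflate the mRNA measurement. Random hexamers copy both forms without needing a poly(A) tail.

Genomic DNA carried through extraction could in principle contribute a false circle signal. However, divergent primers also face apart on the normal gene, so this would require a tandem exon duplication or efficient mispriming. Neither is likely for a validated circle, and phase separation followed by column purification leaves little DNA. Background would have to equal the whole sham circle signal to shrink a threefold rise to twofold, which would be obvious in a reaction without reverse transcriptase.

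Reverse transcriptase can also travel around a small circle more than once, producing several junction copies per molecule. That can distort the absolute ratio of circle to mRNA, but it should apply about equally to stroke and sham samples and cancel in ΔΔCt. Gapdh might ordinarily be questioned in ischaemic tissue, but your premise holds it constant.

Taking ΔΔCt as stroke minus sham, you should see about −1.6 cycles for the circle, since log2 of 3 is 1.58, and about zero for the linear Ptp4a2 mRNA. The circle's ΔΔCt will therefore be roughly 1.6 cycles more negative, corresponding to fold changes of 3 and 1. This assumes near-doubling in each cycle, and at 90% efficiency the circle's value would move only to about −1.7.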